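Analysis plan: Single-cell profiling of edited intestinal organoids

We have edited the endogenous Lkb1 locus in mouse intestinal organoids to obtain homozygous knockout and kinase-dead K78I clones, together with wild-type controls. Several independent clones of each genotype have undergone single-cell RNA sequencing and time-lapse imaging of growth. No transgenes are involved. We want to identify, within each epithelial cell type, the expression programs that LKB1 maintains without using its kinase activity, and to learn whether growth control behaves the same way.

The conventional analysis would label a program kinase-independent whenever it is lost in the knockout and preserved in K78I. Its flaw is that K78I reportedly retains about a tenth of normal activity, and placing it at the native locus does not make it inactive. In tumors, this allele can support nearly normal transcription and anti-PD-1 sensitivity while behaving like a null for growth. A preserved program may therefore just need very little catalysis.

First, and most importantly, we will derive homozygous D194A clones as the inactive control and profile them beside the other genotypes. We will confirm comparable LKB1 abundance in wild-type and mutant clones.

Second, we will assay phospho-AMPK or phospho-SIK relative to knockout. Standards containing 20%, 10%, 5% and 2% wild-type lysate in knockout lysate will establish whether signals below 10% are visible. The K78I estimate is approximate and may vary with substrate and expression level.

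Third, we will sum counts by clone and cell type, normalize them, and select genes that clearly differ between wild type and knockout. Using log expression, with clones as replicates, we will calculate (mutant − knockout)/(wild type − knockout). Growth will be scored separately. Neither score measures catalytic activity, because responses can plateau.

Fourth, we will classify each outcome using both mutants. Preservation in K78I alone will suggest a low activity requirement, and loss in both will suggest a higher one. Only outcomes preserved in D194A as well will count as evidence of kinase independence. D194A resembles the knockout transcriptionally in tumor cells, but that needs testing in these organoids.

Fifth, we will check localization and STRAD and MO25 binding before attributing any loss to catalysis. Where feasible, we will also try rescuing the knockout with a constitutively active substrate.

If D194A clones cannot be obtained, we will report K78I as a hypomorph, list what it preserves and state that scaffolding remains untested.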